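You might conclude that stretch doesn't raise protein synthesis, if you watched mouse muscle in buffer with glucose and amino acids. Yet in complete medium it does, possibly because nutrition is better. Likewise, worms given high doses of ethanol-dissolved auxin to destroy a tagged protein may seem to suffer from its loss. But their bacterial food also grows poorly, for unknown reasons. Either way, we risk interpreting the food supply.

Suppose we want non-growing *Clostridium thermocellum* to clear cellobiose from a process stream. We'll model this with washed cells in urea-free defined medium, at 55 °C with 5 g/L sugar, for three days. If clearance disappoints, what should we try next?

Notice that we've simplified the diet while expecting undiminished work, and work takes more than fuel. Cellobiose is our muscle's glucose, and growth arrest, like protein loss, would get the blame. Without nitrogen, this organism slows after about a day and leaves half its sugar, possibly because glycolytic enzymes need ammonium.

We can't just use complete medium, since the cells would grow. So restore urea and limit sulfur: omit sodium sulfate and cut cysteine tenfold, to 0.01 g/L. Allow about one doubling, then start the clock. Count as fermented the moles of cellobiose consumed minus half the moles of glucose released, and report rates by interval, because they fall with time, especially at 55 °C.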